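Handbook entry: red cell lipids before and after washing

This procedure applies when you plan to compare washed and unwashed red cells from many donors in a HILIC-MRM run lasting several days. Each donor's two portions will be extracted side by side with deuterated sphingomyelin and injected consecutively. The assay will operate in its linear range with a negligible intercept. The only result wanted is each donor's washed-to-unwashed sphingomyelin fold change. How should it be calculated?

Calculate the fold change directly from the two area ratios. Sphingolipid slopes can drift over a long run despite a deuterated standard, which is why concentrations compared across plates or days need a curve on each plate. Here, every comparison lies within a pair prepared together and injected minutes apart, so the pair's common slope cancels.

1. Add the same amount of internal standard to equal numbers of cells from both portions, so that their ratios are on the same scale.
2. Keep the two injections adjacent and randomize which goes first, so that neither treatment always occupies the same position.
3. Divide each sphingomyelin peak area by its internal standard area, to allow for differences in recovery and injection volume.
4. Divide the washed ratio by the unwashed ratio. Each equals slope × concentration, so the quotient is the fold change.
5. If either measurement fails, repeat both together, because the cancellation depends on their sharing a slope.
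6. Summarize the donors with a geometric mean, which treats increases and decreases symmetrically, and report it without further calibration.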